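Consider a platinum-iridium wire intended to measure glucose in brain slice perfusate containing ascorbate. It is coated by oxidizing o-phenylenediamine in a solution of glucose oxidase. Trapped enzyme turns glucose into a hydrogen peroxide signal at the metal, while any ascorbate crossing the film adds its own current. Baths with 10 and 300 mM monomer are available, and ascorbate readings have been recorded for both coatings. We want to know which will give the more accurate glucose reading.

Ranking films by ascorbate blocking is customary, but ignores the denominator of the error. With ascorbate current density A, low glucose concentration G and sensitivity S, relative error is A/(SG). Sealing fixes A, whereas S depends on active enzyme loading. Dilution to 10 mM can leave A unchanged while dividing S by roughly fifty, multiplying error equally despite more enzyme per monomer. Therefore, start at 300 mM, where 1 mg/mL enzyme should equal 5. Because laboratories report conflicting trends, measure S for both baths and choose the smaller A/(SG).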